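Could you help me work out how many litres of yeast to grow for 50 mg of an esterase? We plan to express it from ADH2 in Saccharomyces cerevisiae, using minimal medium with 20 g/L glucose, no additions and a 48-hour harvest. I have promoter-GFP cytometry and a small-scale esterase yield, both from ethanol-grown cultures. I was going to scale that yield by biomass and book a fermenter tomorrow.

Your yield comes from cells grown on ethanol, whereas your fermenter cells will turn to ethanol only after exhausting glucose. In minimal medium, ADH2 can be roughly thirtyfold weaker after that shift, so your volume could be far too small. That factor is too uncertain to use as a correction. Settle the promoter first.

1. Integrate SSA1, HXT7, ADH2 and TEF1 reporters at one locus with one terminator. SSA1 is my first choice for 48 hours, since HXT7 peaks about a day earlier.

2. Follow them to harvest in your glucose medium, buffered, sampling four-hourly around the shift. Locate it by assaying glucose and ethanol.

3. Calculate N = FL / sqrt(FSC × SSC) from mean fluorescence and scatter, then 100 × (N / Nref − 1) against GFP-free cells. Favour low early and high late values.

4. Measure growth and esterase yield with the best two, because SSA1 has only limited reporter evidence behind it.

Divide 50 mg by the purified milligrams per litre from that pilot, add a margin, and then book the vessel.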